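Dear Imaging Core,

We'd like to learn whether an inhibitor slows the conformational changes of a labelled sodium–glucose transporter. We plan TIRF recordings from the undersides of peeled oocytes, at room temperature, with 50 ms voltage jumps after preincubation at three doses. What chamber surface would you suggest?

Dear colleague,

Your recording area will face a wall instead of the bath. Current entering so cramped a space meets high resistance, and voltage there builds gradually. On plain glass, which peeled oocytes seal against, that lag could dominate both control and treated traces, hiding a real slowing by your inhibitor.

We suggest a hydrated polymer support that lets current pass beneath the cell yet keeps it within the roughly 100 nm excitation depth. Simply preventing sticking doesn't ensure this. Polyethylenimine (750 kDa) works, for all its resemblance to cationic adhesives. Incubate clean coverslips with about 8.6 mg/mL in saline for 30 minutes, rinse generously and keep them wet.

Please bring spare oocytes for staining with the voltage dye di-8-ANEPPS. We'll time underside charging with and without the coating, and adjust the coating or contact area until it is several times faster than your uninhibited transporter.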